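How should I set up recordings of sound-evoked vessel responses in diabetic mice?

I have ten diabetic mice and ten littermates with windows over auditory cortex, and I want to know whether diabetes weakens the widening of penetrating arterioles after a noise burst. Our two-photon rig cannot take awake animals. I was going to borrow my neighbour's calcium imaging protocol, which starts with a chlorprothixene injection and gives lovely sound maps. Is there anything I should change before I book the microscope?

Best answer: Drop the chlorprothixene, even as premedication. It can nearly abolish evoked arteriolar dilation while wide-field calcium responses look almost normal, so those maps cannot vouch for the vessels. If the littermates barely dilate, a diabetic deficit can vanish, and longer sounds will not recover it.

Induce briefly with isoflurane, hold both groups at about 1%, and wait for resting diameter to settle. At that dose dilation comes late but is preserved or enlarged. Above roughly 1.5% it reportedly shrinks, probably because the vessels are already wide.

Start with 2 seconds of 80 dB white noise, and choose your peak window and trial spacing from anaesthetised pilot traces. Compare arterioles of similar size and depth. From trial averages, calculate 100 × (peak diameter − baseline diameter) / baseline diameter, and report baseline diameter, onset time and peak time too.

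The evidence is thin and labs disagree, so first check that your littermates' responses clearly exceed fluctuations in silent trials. Pilot the diabetic mice as well, and describe the result as coupling under anaesthesia.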